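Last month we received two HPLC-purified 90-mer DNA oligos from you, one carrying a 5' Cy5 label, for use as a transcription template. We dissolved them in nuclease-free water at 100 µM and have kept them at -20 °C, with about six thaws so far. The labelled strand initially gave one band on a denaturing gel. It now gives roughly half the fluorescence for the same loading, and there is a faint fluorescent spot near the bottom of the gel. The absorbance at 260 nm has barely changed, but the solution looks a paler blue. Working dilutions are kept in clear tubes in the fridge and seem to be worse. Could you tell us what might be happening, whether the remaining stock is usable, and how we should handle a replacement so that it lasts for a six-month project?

The most likely explanation is that the Cy5 is degrading while the DNA remains largely intact. The paler blue colour with an unchanged A260 points to loss of the chromophore, and Cy5 is sensitive to light, ozone and other oxidants. Clear tubes and unbuffered water offer little protection, and dilute solutions tend to suffer most. The fast-running spot is probably released dye or a short labelled fragment, suggesting some cleavage as well. Six thaws alone would be unlikely to do this.

To check, measure the absorbance at 650 and 260 nm and compare the ratio with your original reading, or calculate dye per strand using about 250,000 per molar per centimetre for Cy5. Then run the stock and a working dilution on a denaturing gel, scanning for Cy5 before staining with SYBR Gold. A strong full-length stained band with weak Cy5 signal confirms dye loss. A smear or ladder suggests nuclease contamination or other backbone damage, in which case the stock should be replaced.

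If the DNA is full length, the stock should be fine for transcription and qualitative gels. A desalting column will remove free dye, though it will not restore the signal. Please discard the working dilutions, and use fresh material for anything that depends on labelling efficiency or comparing intensities between days.

Dissolve the replacement at 100 µM in 10 mM Tris with 0.1 mM EDTA at pH 7 to 7.5, since Cy5 is less stable in alkali. Make single-use aliquots in amber or foil-wrapped low-binding tubes and store them at -20 °C, or -80 °C for the reserve. Prepare dilutions on the day, cover samples during annealing and electrophoresis, and record a starting spectrum for comparison. Stored this way, it should comfortably last six months. If fading recurs, ATTO 647N is a more stable alternative for the same scanner settings.

Please send us the lot number, gel images and spectra so that we can compare them with the original quality control data.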